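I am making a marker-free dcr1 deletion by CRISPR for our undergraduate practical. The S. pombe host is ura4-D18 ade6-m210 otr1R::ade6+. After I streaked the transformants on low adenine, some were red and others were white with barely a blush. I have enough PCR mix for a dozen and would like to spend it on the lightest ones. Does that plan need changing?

Keep your plan. Favoring the lightest colonies misleads in ade6-DN/N hosts, where dcr1∆ and clr4∆ are plainly pink and whiter colonies may have unrelated defects. Your host has ade6-m210, so that slight blush is what a correct deletion should give.

Test eleven pale clones and the parent with primers flanking dcr1, and save those with the expected shorter product. Since not every lab sees identical colors, streak a confirmed clone beside the parent and an ade6-m210 clr4∆ strain to check the shades on the medium your class will use.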